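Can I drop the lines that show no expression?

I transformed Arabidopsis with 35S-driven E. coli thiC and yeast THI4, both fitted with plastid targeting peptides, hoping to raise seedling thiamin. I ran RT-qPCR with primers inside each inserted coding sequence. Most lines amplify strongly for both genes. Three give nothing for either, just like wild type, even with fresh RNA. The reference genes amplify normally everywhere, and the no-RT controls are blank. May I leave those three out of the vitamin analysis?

The usual first move is to set aside lines without detectable transcript and concentrate on the expressers, and that is right for your plants.

It would be risky if you had added extra copies of Arabidopsis THIC and THI1. Coding-region primers would then count native and introduced messages together. In such plants the native copies appear to be turned down, even THI1, which has no riboswitch, so totals can look ordinary while free thiamin is up more than tenfold.

Your genes come from a bacterium and a yeast, however, and the blank wild type shows that your primers ignore the plant's versions. You are already measuring the transgenes alone, and no fall in native expression could cancel that signal. Normal reference amplification and a repeat extraction also make poor RNA an unlikely explanation.

Drop the three, and rank the others against a weak but confirmed expresser. Then measure thiamin, thiamin monophosphate and thiamin pyrophosphate separately in those lines and in wild type, since expression does not guarantee extra vitamin.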